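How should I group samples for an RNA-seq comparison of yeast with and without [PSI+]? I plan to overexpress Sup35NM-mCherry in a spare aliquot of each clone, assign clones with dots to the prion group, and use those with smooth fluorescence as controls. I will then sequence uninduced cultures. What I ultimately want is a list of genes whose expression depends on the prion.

**Best answer:** Assign the groups with Sup35NM-GFP. Although the mCherry fusion is functionally active, it usually looks smooth in [PSI+] cells too. Prion carriers would land among your controls and blur the expression differences.

Induce known [PSI+] and [psi-][pin-] cells alongside, and believe negatives only if the positive shows clear foci. Add [psi-][PIN+] cells, since overexpression can create new dots, and confirm status independently in uninduced cultures. Before paying for sequencing, retest with GFP every control clone chosen by mCherry alone.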